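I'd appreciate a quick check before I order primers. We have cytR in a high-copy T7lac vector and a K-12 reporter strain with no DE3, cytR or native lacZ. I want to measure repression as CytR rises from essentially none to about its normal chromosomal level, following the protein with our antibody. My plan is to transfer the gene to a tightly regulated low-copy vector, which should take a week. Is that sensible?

Yes, go ahead. Recloning can be wasted effort when a modest excess of regulator is acceptable, because high-copy T7lac plasmids can provide that under IPTG control even without T7 polymerase. Your range, however, runs from off to native, and your present plasmid may overshoot it before you add any inducer.

Build the low-copy construct, titrate its inducer, and blot cultures harvested at equal density beside the cytR-positive parent. Confirm that uninduced cells resemble the empty-vector control, then measure repression at doses spanning your range.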